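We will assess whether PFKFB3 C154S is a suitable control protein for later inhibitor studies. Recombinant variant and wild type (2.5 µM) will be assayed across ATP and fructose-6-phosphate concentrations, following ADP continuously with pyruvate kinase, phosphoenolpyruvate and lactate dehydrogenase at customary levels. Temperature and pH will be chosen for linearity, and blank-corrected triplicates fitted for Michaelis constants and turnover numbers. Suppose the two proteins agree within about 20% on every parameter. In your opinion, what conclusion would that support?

I'll follow the ADP, starting where the kinase makes one molecule for each fructose-2,6-bisphosphate. The bisphosphatase domain could return some sugar product to fructose-6-phosphate, but that activity is very weak in PFKFB3 and leaves the ADP count untouched. ADP contaminating the ATP is consumed in an early burst, and the blanks remove background drift.

Pyruvate kinase then converts ADP back to ATP, and the resulting pyruvate oxidises one NADH. With purified proteins, neither intermediate has another significant outlet. Could ADP pile up, making both proteins look alike because detection sets the pace? The 2.5 µM enzyme sounds high, but PFKFB3 is slow. A rough turnover of 0.1 per second gives 15 µM per minute, against a capacity of thousands from a few units per millilitre of coupling enzymes. Little ADP should be left behind.

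The phosphoenolpyruvate gives me more pause, because it can inhibit this enzyme family, and at customary levels near a millimolar it could appreciably lower rates or shift the Michaelis constants. However, both proteins see the same concentration, and little is consumed during an initial rate. To create false agreement, the substitution would have to change the kinetics and also change phosphoenolpyruvate sensitivity by just enough to compensate, across both substrate series. That seems much less likely than a conservative cysteine-to-serine change simply being tolerated. So this limits how I would quote the absolute numbers, while leaving the comparison useful.

I would conclude that C154S retains essentially wild-type kinase kinetics under these conditions, that Cys154 is not needed for catalysis, and that the variant is a suitable control for the inhibitor studies. I would report the constants as apparent values at the stated phosphoenolpyruvate concentration and keep those conditions for the later work, where a substantial loss of inhibitor potency against C154S would point to involvement of that cysteine.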